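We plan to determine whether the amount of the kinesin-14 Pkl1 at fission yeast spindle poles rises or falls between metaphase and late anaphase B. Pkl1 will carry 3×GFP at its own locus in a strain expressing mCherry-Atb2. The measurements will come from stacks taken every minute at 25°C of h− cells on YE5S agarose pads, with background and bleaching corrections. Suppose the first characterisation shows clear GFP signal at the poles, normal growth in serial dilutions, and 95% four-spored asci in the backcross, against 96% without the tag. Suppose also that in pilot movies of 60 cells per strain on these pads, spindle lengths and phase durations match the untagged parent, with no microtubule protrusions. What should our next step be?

You have a visible signal from the native locus, and the tagged cells grow, sporulate and divide like the parent under your imaging conditions. That points towards starting the measurement. If a carefully measured trend later proved false, my first suspect would be the tag, since three GFPs could disturb how Pkl1 is held at the pole while still letting it arrive.

Normal growth says little against that, because cells manage well without Pkl1, and spore counts are only indirect reassurance. The movies are more telling. Pkl1 helps anchor microtubule minus ends at the poles, and losing that function produces protrusions. A seriously impaired fusion should have produced some among 60 cells. A subtle defect remains possible, but nothing here suggests one, so I would not build another strain to look for it.

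Could the imaging create a trend instead? Metaphase poles are generally far enough apart to measure separately, and stacks spanning the cell should capture them as they move. GFP maturation could add signal during mitosis, but would matter mainly if much of the pole pool had just been made, which you have no particular reason to expect. Bleaching would favour an apparent fall, and you are already correcting for it.

Background deserves a little more thought, because the nucleus changes shape and divides during anaphase B. Any nucleoplasmic Pkl1 will therefore contribute differently around the pole at different times. With clear spots, local subtraction should keep that error small.

Go ahead and collect the real movies with this strain. Follow the integrated intensity at both poles in each cell, align the traces to anaphase B onset, and compare late anaphase with that cell's own metaphase value across independent cultures. As the one precaution, take the background from immediately around each pole in every frame. I am fairly confident that a clear rise or fall will reflect how Pkl1 normally behaves.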